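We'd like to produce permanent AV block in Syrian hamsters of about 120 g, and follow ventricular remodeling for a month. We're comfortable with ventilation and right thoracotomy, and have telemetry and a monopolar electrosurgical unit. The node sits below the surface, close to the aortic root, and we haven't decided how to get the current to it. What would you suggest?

With a target under the surface, it's tempting to spear it. The difficulty is that heat makes tissue adhere to an implanted electrode, which then tears its way out. In rats, an energized needle can cause fatal cardiac bleeding like this, although labs' results conflict. I'd suspect the same risk in hamsters, but that needs testing.

Start with surface contact, which is sufficient for lasting block in rats. There, a smooth, blunt 0.8 mm tip is rested between the fat pad and aorta, with 20 W applied for 5 seconds. A 2 mm tip usually touches the aorta and kills the animal.

Those values are for 200 g rats, so inspect the landmarks and clearance in hamster cadavers, and go narrower if necessary. Then pilot power and duration in a few animals, without puncturing the heart. Monitor them closely for two hours, examine any that die for the source of bleeding, and adopt the method only if a good share of all those operated on remain in block at four weeks.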